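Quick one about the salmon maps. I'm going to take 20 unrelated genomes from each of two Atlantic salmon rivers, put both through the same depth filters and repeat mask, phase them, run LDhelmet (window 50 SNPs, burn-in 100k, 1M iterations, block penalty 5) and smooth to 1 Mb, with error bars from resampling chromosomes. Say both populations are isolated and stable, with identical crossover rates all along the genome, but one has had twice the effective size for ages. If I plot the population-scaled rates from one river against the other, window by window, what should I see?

LDhelmet responds to the breakdown of association between nearby SNPs and estimates ρ = 4Nₑr. With the same r, doubling the long-term effective size doubles ρ. Without a size difference, the points would follow the identity line.

Unconverged chains could add noise specific to each run. However, a million iterations after burn-in is a conventional allowance, and each megabase averages hundreds to thousands of SNP intervals. Erasing a twofold difference would require a sustained error across whole chromosomes, which is unlikely and easily checked with a second seed.

Phasing errors can mimic recombination, and the smaller population has roughly half the SNP density, so estimation bias need not cancel exactly. This could shift the slope somewhat, especially in the coldest or hottest windows, but is unlikely to conceal the difference at this scale. Migration and changing population size are excluded by assumption.

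The points should therefore scatter around a line through the origin with a slope near two, with the larger population on the vertical axis. On logarithmic axes, the slope is one with an offset of log 2. If rates are also uniform along the genome, the line collapses to a cloud at that same ratio. The offset reflects population size, with no difference in crossovers per meiosis.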